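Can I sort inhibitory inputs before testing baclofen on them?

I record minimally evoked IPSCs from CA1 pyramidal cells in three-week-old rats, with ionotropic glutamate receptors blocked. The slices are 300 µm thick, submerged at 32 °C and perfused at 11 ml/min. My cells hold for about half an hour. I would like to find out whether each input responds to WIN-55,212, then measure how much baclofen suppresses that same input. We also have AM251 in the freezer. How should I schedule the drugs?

Best answer: Give WIN for only 2 minutes. The customary 10 minutes or more washes out poorly, and reversal with AM251 leaves CB1 receptors occupied. Sorting needs only a detectable dip, which can reverse at your flow rate.

1. Collect 5 minutes of baseline, stimulating every 10 seconds.
2. Apply 1 µM WIN for 2 minutes, stopping even if the IPSC is still falling.
3. Average the dip, including failures, and compare it with equally long baseline windows. Expect sensitive inputs to lose roughly 40%, with wide scatter.
4. Wash for about 5 minutes without antagonist. Proceed only when the mean is stably within its baseline range. Otherwise, wash longer or discard the cell.
5. Apply 10 µM baclofen for 5 minutes, measuring minutes 3-5. Replace it with 5 µM CGP55845, where recovery argues against rundown.

Evidence for this washout is limited, so keep your flow and temperature and check every cell. Recovery does not prove that all receptors are drug-free, so add baclofen-first controls if interactions matter. Don't report the dip as maximal CB1 inhibition.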